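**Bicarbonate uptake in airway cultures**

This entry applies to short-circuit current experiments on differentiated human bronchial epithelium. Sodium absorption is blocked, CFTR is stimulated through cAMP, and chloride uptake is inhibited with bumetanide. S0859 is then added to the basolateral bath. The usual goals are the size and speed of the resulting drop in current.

1. Include CFTRinh-172-pretreated controls for every culture condition. They expose the small, temporary upswing that S0859 causes, which makes a direct fit understate early inhibition. If they match vehicle, skip step 2.

2. Deal with the upswing in one of three ways.
   - **Exclude it** by omitting the period it occupies in the controls. This requires no extra drug.
   - **Suppress it** with the lowest effective apical dose of CaCCinh-A01. Verify that it vanishes and that cAMP-stimulated current is unchanged, as CFTR can also be inhibited. Sensitivity to this blocker suggests, without proving, that calcium-activated chloride channels are responsible.
   - **Subtract it** using the baseline-corrected control, only if that control comes back to baseline. A sustained drop is real inhibition, which some preparations show without CFTR.

3. Fit the usable data after mixing to I(t) = I∞ + A·exp(−t/τ) to obtain the plateau, amplitude and apparent time constant. Try a later window, since a shifting τ can signal leftover overlap.

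4. Report only plateau inhibition when most of the drop overlaps the upswing, because late readings should be little affected.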